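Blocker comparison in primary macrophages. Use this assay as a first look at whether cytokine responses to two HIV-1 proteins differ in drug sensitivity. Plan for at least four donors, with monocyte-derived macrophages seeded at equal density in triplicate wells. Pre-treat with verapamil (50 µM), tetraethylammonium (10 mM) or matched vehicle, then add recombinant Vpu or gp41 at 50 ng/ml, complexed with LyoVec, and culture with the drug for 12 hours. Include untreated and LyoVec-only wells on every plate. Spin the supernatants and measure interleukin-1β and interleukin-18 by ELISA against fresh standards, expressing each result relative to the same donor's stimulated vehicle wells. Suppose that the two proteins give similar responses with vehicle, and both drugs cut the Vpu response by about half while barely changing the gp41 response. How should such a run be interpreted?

A fall in cytokine output after 12 hours with these drugs could in principle reflect cell death, particularly with verapamil at 50 µM. However, the gp41 wells contain the same donors' cells at the same density, with the same drugs, carrier and exposure time. Killing enough macrophages to halve the Vpu response should also reduce the gp41 response substantially, and it barely changes. Since the two responses are similar with vehicle, the contrast is not readily explained by one stimulus being much stronger. Toxicity would have to be specific to Vpu-treated cells with two chemically unrelated drugs, which is a strained explanation. The preserved gp41 response also argues against a general block of secretion or interference with the ELISAs.

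Provided the pattern holds across donors, interpret the run as showing that the two responses differ in drug sensitivity. Vpu-induced interleukin-1β and interleukin-18 release is about half inhibited by either blocker, while gp41-induced release is largely insensitive. This is consistent with a contribution from ion channels, possibly potassium channels, to the Vpu response.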